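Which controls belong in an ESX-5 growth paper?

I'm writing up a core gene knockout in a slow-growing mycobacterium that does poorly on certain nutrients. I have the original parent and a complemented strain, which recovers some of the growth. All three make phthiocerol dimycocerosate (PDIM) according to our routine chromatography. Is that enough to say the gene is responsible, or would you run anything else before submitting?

I would run ampicillin discs on all three. These knockouts are normally inviable unless the outer membrane is leaky, so isolation selects for extra envelope defects, and a PDIM-positive strain can still have one. Nobody knows how often that happens.

Use triplicate 7H10 plates, each topped with 10 ml of 0.5% agar at 37°C containing a tenfold dilution of OD600 1.0 culture. Load discs with 200 µg ampicillin and 25 µg clavulanic acid, which both act beyond the outer membrane. Unless you work on M. marinum, first check that this dose tells your parent from a leaky control. When lawns are complete, compare π × (diameter/2)², allowing for replicate noise.

The crucial outcome is hypersensitivity in both knockout and complemented strain. Provided complementation restored PE_PGRS secretion, that suggests a secondary defect. Your paper can then claim only the rescued portion of growth, in that leaky background. If neither is hypersensitive, the stocks pass, but recheck the knockout. If just the knockout is, the gene itself is implicated.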